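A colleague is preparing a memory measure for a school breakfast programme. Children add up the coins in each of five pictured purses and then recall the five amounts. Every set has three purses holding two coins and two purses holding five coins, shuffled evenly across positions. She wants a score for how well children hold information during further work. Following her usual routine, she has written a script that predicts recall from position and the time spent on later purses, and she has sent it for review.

The script needs a term for the purse that produced each amount. Children tend to recall multi-step totals worse than single-step totals, even though the adding ends before the holding begins. Here, any amount followed by both full purses must come from a two-coin purse. Long waits are thus paired with easier amounts, even within a position, and children could look resistant to forgetting when they are not.

She should first assign coin counts independently, allowing the number of full purses to differ between sets. Recall should be marked against the amount each child announced. She can then fit logit(recall probability) = child intercept + categorical position + session + b × own purse is full + d × seconds on later purses. If dropping b pushes d toward zero or makes it positive, the original score was probably hiding forgetting.

Whether coins behave like written sums is uncertain, so b must come from her own data. She should check d by position and session, and describe it as reflecting both delay and interference.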